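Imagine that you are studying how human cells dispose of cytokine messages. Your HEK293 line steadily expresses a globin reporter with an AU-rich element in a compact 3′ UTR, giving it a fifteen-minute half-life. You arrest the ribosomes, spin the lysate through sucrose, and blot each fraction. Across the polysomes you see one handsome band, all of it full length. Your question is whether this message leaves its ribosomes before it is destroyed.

You cannot tell yet, because the gene kept delivering new messages, and those far outnumber the ones caught in mid-destruction. Your instinct is to protect that strong signal. I want you to give up half of it.

Add actinomycin D at 5 µg/mL and wait one half-life, our fifteen minutes. Old messages enter decay, no new ones arrive, and fragments become a larger share. Then add emetine on top, at 100 µg/mL, to hold the ribosomes in place, and harvest after ten minutes. Why not wait an hour? Because that is four halvings, leaving only a sixteenth of your message.

Now repeat the gradient and probe the two ends of the coding region. If a nuclease is trailing the ribosomes, you expect shorter polysomal RNAs that retain only the 3′ signal.

This approach has limited support, mostly from insect cells, so compare a shorter wait and emetine alone, and make sure the polysome trace survives the shutoff. Pick the clearest enrichment you can still detect. It tells you where decay happens, but cannot tell you how fast.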